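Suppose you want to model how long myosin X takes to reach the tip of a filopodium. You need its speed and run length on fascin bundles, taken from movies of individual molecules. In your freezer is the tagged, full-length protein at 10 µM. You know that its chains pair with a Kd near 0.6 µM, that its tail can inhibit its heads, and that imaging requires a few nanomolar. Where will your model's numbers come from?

Get them from that tube, because an artificial dimer can have the wrong speed. Have your chamber ready, dilute to several nanomolar, and load immediately, without cargo. Make a new dilution for every chamber. Equilibrium arithmetic predicts almost no dimers, but over eighty percent of the chains were paired a moment ago, and Kd cannot tell you how quickly they separate. Neither can a guessed rate. Even with autoinhibition, an active minority supplies enough runs. The dimer lifetime remains unmeasured, so count runs over time to find your window.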